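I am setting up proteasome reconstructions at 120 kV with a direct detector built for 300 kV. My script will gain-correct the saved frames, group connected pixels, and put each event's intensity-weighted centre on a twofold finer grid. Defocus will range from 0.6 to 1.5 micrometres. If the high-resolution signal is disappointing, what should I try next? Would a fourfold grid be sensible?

Best answer: A finer grid records your estimate more exactly, but the estimate is still a mean over a spread-out signal. Where the spread is asymmetric, mean and origin are different places, and extra decimal places cannot bring them together.

Your larger events are the likely offenders. Weak charge, probably a backscatter tail, carries their weighted centres away from where the electrons struck. Finer sampling would preserve that error and might persuade you that counting has nothing more to offer.

Make the script branch on event size instead. From five pixels upward at 120 kV, the brightest pixel is clearly superior to the weighted centre, and a flat footprint is superior to either. So keep your present rule for N below five, and otherwise deposit 1/N over each of the event's N physical pixels. Don't substitute the unweighted geometric centre, which does worst of all.

Only one detector model backs these rankings. Verify them on yours by reconstructing each size with matched counts, particles and alignments, and begin spreading at the size where half-map correlation drops sharply.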